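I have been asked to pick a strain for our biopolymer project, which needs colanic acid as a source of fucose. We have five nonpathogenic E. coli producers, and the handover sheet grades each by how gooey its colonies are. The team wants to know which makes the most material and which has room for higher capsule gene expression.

Those grades answer neither question. A gooey colony may simply let go of its polymer, while a modest one could make as much, keep it attached and transcribe the genes much harder.

For yield, I need whole culture. I will boil it for 15 minutes, clarify, digest nucleic acids and protein, dialyze, and read fucose against standards near 400 nm using sulfuric acid and cysteine. I will also spin an unboiled portion at 15,000 × g for 30 minutes and process just the clear top, avoiding filters because they can trap polymer. Dividing that fucose value by the total gives the share released.

For expression, I need *wza* RT-qPCR in growing and stationary cultures, relative to 16S rRNA and then the parent. Coated cells may not sink, so I will try 10 minutes at 3,300 × g first and keep any liquid that stays turbid.

The evidence behind this concern is narrow. Growing my cultures in the plate medium at the plate temperature will help me check whether it applies to our five.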